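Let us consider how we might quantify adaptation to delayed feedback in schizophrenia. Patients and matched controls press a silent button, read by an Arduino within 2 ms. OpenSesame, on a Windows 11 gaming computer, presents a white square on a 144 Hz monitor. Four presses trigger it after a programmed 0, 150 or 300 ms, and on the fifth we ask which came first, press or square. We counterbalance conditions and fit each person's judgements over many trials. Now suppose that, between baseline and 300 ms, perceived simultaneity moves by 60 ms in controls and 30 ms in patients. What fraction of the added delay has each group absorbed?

The fraction absorbed is the shift in perceived simultaneity divided by the delay added, so both quantities need to be sound.

Temporal order methods were developed with externally delivered stimuli, whose timing is known and whose order can be freely reversed. A voluntary press is less convenient, because a square that precedes it must be scheduled from the predicted press time. The fifth square therefore needs its own variable timing, with judgements fitted against the intervals actually obtained. Four preceding presses provide a rhythm for that prediction, so this requirement is readily met.

Known timing also raises the question of hidden lag. USB transfer, software and display might add roughly 15 to 40 ms, making the nominal zero a short delay. With a 30 ms lag, however, the comparison is between 30 and 330 ms, which still differ by 300 ms. The same offset cancels when the two simultaneity estimates are subtracted. To mislead, the lag would have to change between conditions, and even a whole extra frame, about 7 ms, would alter the denominator by only about 2%. Curvature in the adaptation response could make the starting point matter slightly, but both groups span the same interval.

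Taking the shifts to be towards the delayed feedback, controls have absorbed 60/300, or 20%, and patients 30/300, or 10%. Patients thus show half as much recalibration over this range. The 150 ms condition will indicate whether those fractions also hold at a shorter delay.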